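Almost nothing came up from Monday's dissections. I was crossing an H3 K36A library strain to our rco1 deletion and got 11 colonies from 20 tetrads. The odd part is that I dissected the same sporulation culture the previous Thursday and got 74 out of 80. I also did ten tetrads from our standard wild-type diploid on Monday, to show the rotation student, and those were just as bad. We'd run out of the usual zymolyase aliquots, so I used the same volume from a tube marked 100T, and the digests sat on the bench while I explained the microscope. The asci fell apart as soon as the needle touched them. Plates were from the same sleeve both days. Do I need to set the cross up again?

No, keep the cross. Thursday's 74 out of 80 shows it is fine, and the wild type failing too points to Monday's handling. You almost certainly overdigested. If your usual aliquots are 20T, the same concentration of 100T has about five times the activity, and it kept working on the bench. Asci that collapse at a touch fit that, and overdigested spores survive manipulation poorly.

Check the concentration on the tube, then dilute it in 1 M sorbitol to match your usual activity, which means fivefold if the mg/ml is the same. If you can't tell, start at tenfold. Digest fresh cells from the same sporulation culture at your usual temperature, sampling at 5, 10 and 15 minutes. You want the ascus wall gone but the four spores still together, needing a nudge to separate. Stop each sample by gently adding several volumes of cold sorbitol, put it on ice and spread it promptly, without vortexing.

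Keep the culture at 4°C, where spores last for weeks, and dissect ten tetrads plus a few wild type. You'll know in two or three days. If both still die after a gentle digest, borrow enzyme that is known to work and use fresh plates.

For the next demonstration, spread the digest before you start explaining the microscope.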